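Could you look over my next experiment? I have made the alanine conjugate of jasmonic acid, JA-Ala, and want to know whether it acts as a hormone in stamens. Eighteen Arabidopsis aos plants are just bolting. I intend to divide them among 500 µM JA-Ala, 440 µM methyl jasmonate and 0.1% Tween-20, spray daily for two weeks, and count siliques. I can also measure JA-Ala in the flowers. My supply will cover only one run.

Keep your JA-Ala in the freezer and give its six plants 500 µM jasmonoyl-isoleucine (JA-Ile) instead. Expect almost no seed, although this is the established hormone. Sprayed methyl jasmonate works dependably, but even the free acid does badly, so your present control cannot vouch for a conjugate.

If JA-Ile fails, explore another route, such as application inside buds, which remains untested. Spend your JA-Ala only once JA-Ile rescues repeatedly, and apply them identically. Otherwise sterility tells you nothing. Measuring whole flowers cannot substitute, because it does not show what reached responsive anthers.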